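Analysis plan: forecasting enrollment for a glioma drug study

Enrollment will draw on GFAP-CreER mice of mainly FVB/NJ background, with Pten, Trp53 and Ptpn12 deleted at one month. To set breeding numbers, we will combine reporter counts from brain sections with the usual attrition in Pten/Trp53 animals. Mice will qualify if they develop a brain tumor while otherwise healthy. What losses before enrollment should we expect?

Losses could far exceed that forecast. One GFAP-CreER line reaches rare skin endothelium, and this triple deletion gives angiosarcoma in nearly all its mice, whereas Pten/Trp53 deletion produces no cutaneous vascular lesions. Neither proposed input would reveal this.

To check our stock, we will induce reporters as planned, with uninduced and Cre-negative controls, stain skin and brain for CD31, and search the vessels for labeled cells by confocal microscopy. Any confirmed labeling will mark a possible competing tumor source. We will then set breeding numbers only after a pilot with skin inspections and necropsies.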